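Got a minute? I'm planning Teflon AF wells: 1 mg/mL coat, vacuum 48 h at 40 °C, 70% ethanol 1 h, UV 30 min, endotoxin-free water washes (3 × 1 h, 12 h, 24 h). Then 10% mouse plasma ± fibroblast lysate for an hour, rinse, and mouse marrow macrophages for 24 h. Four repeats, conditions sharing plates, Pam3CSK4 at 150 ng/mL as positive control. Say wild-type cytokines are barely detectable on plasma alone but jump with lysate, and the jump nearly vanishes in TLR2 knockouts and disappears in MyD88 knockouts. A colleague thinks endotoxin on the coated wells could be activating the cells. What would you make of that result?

Your cytokines report receptor signalling whatever the ligand's origin, and ethanol and UV don't reliably destroy endotoxin, so your colleague's question is fair. But if the lysate did nothing and the wells carried enough endotoxin to explain the jump, plasma-only wells would respond too. They share the coating, washes and plates, and plasma supplies the LPS-binding protein and soluble CD14 that help cells detect it. Yours are nearly silent. Endotoxin also acts through TLR4, which TLR2 knockouts retain, so it could account for little more than their small residual response, even if it arrived with the lysate.

Could the knockouts simply be poor responders? Pam3CSK4 should fail in both, so it can't tell you. However, TLR2-deficient macrophages normally make cytokines well, and a general failure across four repeats is unlikely. An LPS well would confirm that.

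What could mimic the pattern is a microbial lipoprotein in the lysate itself, most plausibly from mycoplasma in the fibroblasts. That needs an infected culture, which nothing here suggests, though you'd want a current negative test before calling the ligand endogenous.

I'd take the result as showing that lysate material retained on the surface activates macrophages mainly through TLR2 and requires MyD88. The small remainder may come from another MyD88-dependent receptor. Endotoxin on the coated wells doesn't explain it, and I wouldn't change your well preparation.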